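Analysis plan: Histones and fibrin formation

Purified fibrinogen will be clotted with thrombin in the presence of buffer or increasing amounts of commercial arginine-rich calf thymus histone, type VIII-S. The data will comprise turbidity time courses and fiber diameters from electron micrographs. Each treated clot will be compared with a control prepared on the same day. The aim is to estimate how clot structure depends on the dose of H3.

A curve labeled "H3" would overstate the dose and could credit the wrong protein, because this fraction is expected to be predominantly H4 and H2 variants. We will therefore report exposure as mg/L of mixed core histones, identified by lot. As evidence on its composition is limited, each lot will undergo LC-MS/MS, backed by quantitative immunoblotting to catch undercounted H3. Neither turbidity nor fiber diameter will serve as evidence of identity, since both respond inconsistently. Conclusions specific to H3 will require a separate series using the recombinant protein.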